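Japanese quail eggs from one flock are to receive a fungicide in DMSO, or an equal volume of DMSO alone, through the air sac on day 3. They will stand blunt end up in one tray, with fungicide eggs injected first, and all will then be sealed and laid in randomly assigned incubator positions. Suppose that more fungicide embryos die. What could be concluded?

Model answer: Uneven incubator temperature is an unlikely explanation, since positions are random.

However, the groups spend different times between dosing and being moved. If a dose is harsher in the position in which it is given, handling order becomes a second treatment.

In early chick embryos, a few minutes upright after air sac DMSO reportedly raises mortality, probably because the embryo floats up beneath the concentrated solvent. Quail embryos also ride on top of the yolk, so the same harm is plausible, though unconfirmed. The fungicide eggs stand longest, which could exaggerate toxicity or create its appearance. The deaths therefore cannot yet be attributed to the fungicide.

The experiment should be repeated with treatments interleaved. Each egg should be injected, sealed and placed on its side within seconds, before the next is picked up, and then incubated horizontally. Additional vehicle eggs, deliberately left upright for the original delay, should die more often than promptly turned ones if standing matters in quail.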